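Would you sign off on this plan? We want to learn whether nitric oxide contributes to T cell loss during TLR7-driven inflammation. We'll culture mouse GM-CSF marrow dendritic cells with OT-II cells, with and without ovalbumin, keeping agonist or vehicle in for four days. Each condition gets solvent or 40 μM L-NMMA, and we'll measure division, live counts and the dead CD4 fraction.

All three readings describe the cells' fate, while your intervention removes only one possible reason for it. Where causes overlap, whichever you take away alone tends to look innocent. On some iron-restricted plates, for example, bacteria feed normally on transferrin without its receptor, probably by scavenging freed iron through a separate transporter, and the receptor appears needless.

In your wells, the agonist elicits prostaglandin E2 in addition to nitric oxide. These mediators arrest T cells and can kill them. With the prostaglandin untouched, L-NMMA should still reduce death but will hardly improve proliferation, so you could see nitric oxide's part in the killing and miss its part in the arrest.

Before starting, add two arms to every condition: 10 μM indomethacin, which blocks cyclooxygenase, and indomethacin plus your 40 μM L-NMMA, all present from plating. Judge nitric oxide by what L-NMMA adds on top of indomethacin as well as by what it does alone. Check nitrite and prostaglandin E2 on day three or four, and adjust doses if they persist and rescue is partial. When extrapolating to mice, keep the solvent arm in view: the scant evidence suggests that uninhibited suppression and mediator levels reflect expansion there better than rescued growth does.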